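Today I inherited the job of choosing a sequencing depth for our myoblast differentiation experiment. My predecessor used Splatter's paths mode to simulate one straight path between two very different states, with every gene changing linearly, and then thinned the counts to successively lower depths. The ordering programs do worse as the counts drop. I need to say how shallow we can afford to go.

Could the simulation itself be causing this decline? That happens when added branches land near unrelated segments, creating shortcuts that trip some programs more than others. But I have one straight segment at every depth. It cannot fold back, and there is no other branch to touch. I can read the decline as the cost of having fewer counts. I will plot agreement with the true order against depth, repeat the thinning to see the spread, and choose the lowest depth that reliably meets our accuracy target.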